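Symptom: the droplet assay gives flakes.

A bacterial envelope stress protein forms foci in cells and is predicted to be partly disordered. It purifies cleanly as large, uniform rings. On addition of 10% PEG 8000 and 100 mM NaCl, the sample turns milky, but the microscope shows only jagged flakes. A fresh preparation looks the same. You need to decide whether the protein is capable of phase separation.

Retest with dissociated subunits before recording a negative. Intact rings can aggregate in crowder because assembly restrains the segments needed for condensation. Determine the minimum urea concentration that breaks the rings (by light scattering) yet leaves the core folded (by circular dichroism). Proceed only if one exists. For a 3 M target, preincubate protein in 4 M urea, then add an equal volume of double-strength PEG and salt containing 2 M urea. Look for spheres. To exclude a denaturation artifact, confirm that a nonassembling mutant forms droplets without urea.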